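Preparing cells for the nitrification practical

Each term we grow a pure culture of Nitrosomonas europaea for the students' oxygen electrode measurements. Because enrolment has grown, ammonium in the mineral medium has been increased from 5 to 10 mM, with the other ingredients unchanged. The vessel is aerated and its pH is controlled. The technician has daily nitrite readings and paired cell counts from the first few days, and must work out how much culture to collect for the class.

Estimate density from nitrite, using the yield measured in this run, and collect the cells while they are still active.

1. Confirm the organism on the vessel label. In pyruvate-dependent archaea such as Nitrososphaera viennensis, extra ammonium calls for extra pyruvate to scavenge peroxide, or cell numbers can stall beneath a rising nitrite curve. N. europaea is a bacterium with its own catalase and grows without pyruvate, so it has no such supply to exhaust.
2. Calculate yield as the change in cells/mL divided by the change in nitrite between two early samples. Using differences removes whatever came in with the inoculum.
3. Measure nitrite on collection day, diluting the sample into the range of the standards. The colour assay is not linear at culture concentrations.
4. Multiply the nitrite formed since the latest count by the yield, and add that count. This gives the current density, because growth follows ammonia oxidation in an actively growing culture.
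5. Collect a volume equal to cells required ÷ (density × fraction recovered), since pelleting and washing lose some cells.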